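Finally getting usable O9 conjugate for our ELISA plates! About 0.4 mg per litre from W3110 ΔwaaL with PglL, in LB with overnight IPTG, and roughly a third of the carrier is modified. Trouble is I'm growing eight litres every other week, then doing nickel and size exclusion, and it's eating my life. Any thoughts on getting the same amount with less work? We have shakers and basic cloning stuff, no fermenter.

I'd try a richer medium and drop size exclusion for routine plate coating. You need about 3 mg per batch, and TB often gives three to five times the biomass of LB, so two or three litres could do it if glycosylation holds up.

First, compare 50 mL cultures in LB, TB and 2xYT, using baffled flasks no more than a fifth full and keeping all antibiotics. Induce at an OD600 of about 0.6 to 0.8 with your usual IPTG concentration and a fivefold lower one, then grow overnight at 25 to 30 °C. Slower expression can help glycosylation keep pace. Blot equal culture volumes alongside your current prep and choose the strongest ladder, since conjugate per flask is what saves you work. Autoinduction medium is also worth trying if your promoters are lac or tac.

With only a third modified, I'd also start on the host. W3110 ΔwaaL makes no O-antigen but still carries native O-antigen genes that can suppress glycosylation with some foreign glycans. Delete wbbH through wbbL by lambda Red and excise the marker, provided your O9 pathway borrows none of those enzymes. Keep wecA. This can raise yield severalfold but may not help O9, so compare conjugate per litre in both hosts with identical plasmids and induction.

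For purification, use nickel with a thorough 20 to 30 mM imidazole wash, then desalt into PBS. Unmodified carrier is usually tolerable when detecting anti-O9 antibodies, although it takes up some plate surface. Compare this material with your fully purified prep using positive and negative samples, and include wells coated with unglycosylated carrier. If your sera react with the carrier or E. coli contaminants, keep the second column, but freeze pellets and purify several harvests together.

You may also be coating with more than you need. Titrate from 5 down to 0.25 µg/mL and take the lowest concentration that preserves the signal from a weak positive. At 1 µg/mL and 50 µL per well, 3 mg coats about 600 plates, so one batch frozen in single-use aliquots at minus 80 could last months.

If yield is still low, try adding a second glycosylation tag to the carrier. If you only need to measure anti-O9 binding, purified LPS of the matching serotype could replace the conjugate altogether, provided antibodies to core and lipid A won't confuse the result.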